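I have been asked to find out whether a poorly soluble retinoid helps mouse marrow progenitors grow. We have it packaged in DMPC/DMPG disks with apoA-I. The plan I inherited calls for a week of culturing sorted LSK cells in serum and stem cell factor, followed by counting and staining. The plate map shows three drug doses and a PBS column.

Each increase in drug also brings more disks, so even a tidy dose response could come from the packaging. My first thought is that HDL-like particles should restrain growth. But that idea comes largely from mutant or fat-fed mice and LDL-driven cultures. With normal LSK cells in medium like mine, empty disks can increase both total and LSK numbers. They can do so without detectable β-catenin stabilization, so a blot would not clear them.

I need an empty-disk partner for every dose, kept for the whole week, with identical lipids, lipid and apoA-I amounts, residual detergent and feeds. PBS stays too.

I will record viable totals and multiply by the LSK fraction to get LSK numbers. For both counts, empty divided by PBS gives the carrier effect, and loaded divided by empty gives the retinoid's added effect. I will pair comparisons by independent sort.

Evidence on the carrier is thin, so my titration must settle its size here. Without transplants, I can only describe the result as a change in phenotypic LSK cells.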